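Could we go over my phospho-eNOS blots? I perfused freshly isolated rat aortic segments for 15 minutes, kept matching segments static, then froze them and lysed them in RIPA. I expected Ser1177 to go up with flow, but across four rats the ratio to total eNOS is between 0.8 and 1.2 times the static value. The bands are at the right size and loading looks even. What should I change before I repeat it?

I'd check the shear stress first, because the aorta is so wide that ordinary perfusion rates barely stimulate it. Shear is 4 × viscosity × flow divided by (π × radius cubed), so a 2 mm lumen with warm saline at 10 ml/min sees only about 1.5 dyn/cm². Reaching 10 takes nearly 70 ml/min.

In order, these are the changes I'd make.

1. Aim for 10 to 15 dyn/cm², recirculating gassed buffer at 37°C. Tie off the intercostals so that flow travels the whole length. If your pump can't manage it, raise the viscosity with dextran or use carotids, where half the diameter needs an eighth of the flow.

2. Rest both segments for about an hour after mounting. Dissection and stretch can raise Ser1177 phosphorylation and hide an increase, so cannulate and pressurise the static control identically.

3. Preserve the phosphorylation. Freeze within seconds of stopping flow, pulverise frozen and lyse cold with fresh protease and phosphatase inhibitors. Include fluoride and beta-glycerophosphate, since orthovanadate alone won't protect a serine site.

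4. Try 2, 5, 15 and 30 minutes once the shear is right, as a single time point may miss the peak.

5. Block with 5% BSA in TBST and keep exposures unsaturated. Use separate gels or two fluorescent channels for phospho and total eNOS, because signal left after stripping can flatten the ratios.

Before repeating the series, split one aorta into static, flow and positive control segments, giving the last 100 nM calyculin A for 15 to 20 minutes. If calyculin raises the signal and flow doesn't, work on the stimulus and baseline. If neither does, look at lysis and the antibody, whose band should vanish after lambda phosphatase treatment.

Should flow still do nothing, check that a perfused segment relaxes to ACh, then try en face staining for phospho-eNOS, which shows whether the endothelium survived and whether the response is patchy.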